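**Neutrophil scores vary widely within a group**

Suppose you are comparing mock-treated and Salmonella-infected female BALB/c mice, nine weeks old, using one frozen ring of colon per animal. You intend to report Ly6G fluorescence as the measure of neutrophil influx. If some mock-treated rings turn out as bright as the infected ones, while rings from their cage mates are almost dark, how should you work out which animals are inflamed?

**Likely cause**

The rings probably come from different levels of the colon. In these mice, the distal epithelium is strongly Ly6G-positive without any infection, because the colonocytes express it themselves. Proximal epithelium has little or none. A healthy distal ring is therefore bright and a healthy proximal ring is dim. Infiltrating neutrophils are not the main source of this epithelial signal.

**Remedy**

The essential change is to identify neutrophils by a separate marker, neutrophil elastase. Matching the sampling position makes the groups comparable, but still leaves epithelial signal in every distal Ly6G measurement.

1. Collect proximal and distal colon from both groups, and label each block with its position.
2. Prepare frozen sections 10 µm thick.
3. Fix them in 4% paraformaldehyde for 15 minutes at room temperature.
4. Permeabilise in 0.3% Triton X-100/PBS for 10 minutes, also at room temperature.
5. Block with 3% BSA/PBS for 1 hour.
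6. Add conjugated anti-elastase and anti-Ly6G antibodies, and leave overnight at 4 °C.
7. Wash with PBS/0.1% Tween-20.
8. Stain with phalloidin for 30 minutes to outline the tissue.
9. Mount with DAPI and image on a confocal microscope.

**Reading the new slides**

In mock-treated distal colon, expect a bright Ly6G-positive lining with few elastase-positive cells. This is normal, and gives you no reason to discard the animal or the antibody. In mock-treated proximal colon, expect little of either signal. Neutrophils still carry Ly6G, so a true infiltrate appears as individual cells positive for both markers.

Set the original brightness scores aside and keep the bright controls in the experiment. Count elastase-positive cells per unit of mucosal area, and judge each infected sample against mock-treated tissue from the same level.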